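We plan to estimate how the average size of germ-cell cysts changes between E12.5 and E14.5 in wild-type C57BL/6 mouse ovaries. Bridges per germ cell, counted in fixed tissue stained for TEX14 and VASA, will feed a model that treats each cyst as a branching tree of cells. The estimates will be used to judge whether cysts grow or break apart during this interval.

Add RacGAP to the stain and run the model separately on each marker's count. TEX14 appears on only around half of RacGAP rings at E12.5 but around 90% at E14.5. TEX14 counts consequently climb while RacGAP counts do not, and the model would convert that climb directly into cyst growth. Requiring both markers has the same effect.

To obtain the inputs, we will image at 0.5 µm z-steps and tally germ cells and each ring type in three optical sections 10 µm apart. We will accept only rings between germ cells and treat partial TEX14 labeling uniformly. Both counts per germ cell will be tabulated with the percentage of RacGAP rings bearing TEX14.

Neither run will be designated correct. RacGAP-only rings might be new bridges, which belong in a cyst model, or temporary midbodies, which would overstate lasting links.

We will present the two outputs as dependent on marker choice, and claim cyst growth or breakup only with independent evidence of which cells are joined.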